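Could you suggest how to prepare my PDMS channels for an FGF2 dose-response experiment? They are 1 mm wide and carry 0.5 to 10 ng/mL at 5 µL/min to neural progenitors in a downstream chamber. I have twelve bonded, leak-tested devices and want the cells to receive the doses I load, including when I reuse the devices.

Most people would first block the walls with MPC polymer dissolved in ethanol, but that can leave PDMS adsorbing protein as though untreated. Instead, prepare Lipidure-CM5206 at 0.5 wt% in 1:9 (v/v) ethanol/chloroform. Chloroform swells PDMS, probably anchoring the polymer, and the protection survives ethanol washing and heat sterilisation.

Working in a hood, briefly fill and empty the feed channels, sparing the culture surface. Dry to constant mass, sterilise and rinse. Support for this recipe is thin and concerns albumin, so compare inlet and outlet FGF2 at your lowest dose.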